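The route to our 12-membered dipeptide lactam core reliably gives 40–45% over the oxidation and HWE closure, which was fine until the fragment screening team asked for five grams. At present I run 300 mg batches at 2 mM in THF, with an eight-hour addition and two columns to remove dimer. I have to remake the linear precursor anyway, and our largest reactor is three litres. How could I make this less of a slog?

If your core is lysine-derived with two secondary amides, remake the precursor with 2,4-dimethoxybenzyl on the ε-nitrogen, by reductive amination before phosphonoacetylation. That tertiary amide favours closure and could nearly double your yield. Keep it off the amide beside the aldehyde, where it can block cyclization, probably sterically. Removal takes 9:1 TFA/thioanisole at 50 °C for four hours, which also strips Cbz and Boc.

For other cores, consider intermolecular HWE followed by macrolactamization. Commit to either change only if a 200 mg trial, including deprotection, clearly wins. Also try running the closure more concentrated. If it's fast, dimerization depends mainly on how much unreacted aldehyde accumulates.

Assuming a product near 400 Da, you need about 30 mmol of precursor at your present yield. That's six 2.5 L runs at 2 mM, but only two at 6 mM.

- Make about 40 mmol and store it as the alcohol, oxidizing each portion just before use.
- Test final concentrations of 5 and 10 mM, feeding over 12 to 16 hours. Keep the feed cold to limit epimerization, and slow it if aldehyde builds up in the pot.
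- Confirm on a gram, then split the rest over at least two runs. Even 35% at 10 mM roughly quadruples your output per litre.
- Pool the crudes, pass them through a silica plug and screen trituration or crystallization from ethyl acetate, acetonitrile or methanol, seeding with matching product. Check both solid and liquor, as the dimer may be less soluble. Failing that, run one reversed-phase flash column.

Ask the screening team whether one gram would get them started, since your first large run should cover that.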